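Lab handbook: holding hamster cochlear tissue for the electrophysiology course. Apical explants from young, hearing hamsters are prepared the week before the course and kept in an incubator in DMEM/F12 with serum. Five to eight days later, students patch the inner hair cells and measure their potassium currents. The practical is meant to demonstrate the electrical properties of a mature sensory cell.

This medium contains far more calcium than endolymph, which suppresses the resting transducer current that keeps cells mature.

1. Buffer free calcium to a verified 40 µM with roughly 2.2 mM HEDTA. Otherwise, gerbil cells, though recordable for eight days, lose fast BK current by about day 5.
2. Hyperpolarise from −64 mV to detect regression, because immature I_K1 returns, reaching about 100 pA by day 8 in ordinary medium.
3. Check survival and BK current against fresh hamster tissue beforehand, because this advice rests on limited gerbil data.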